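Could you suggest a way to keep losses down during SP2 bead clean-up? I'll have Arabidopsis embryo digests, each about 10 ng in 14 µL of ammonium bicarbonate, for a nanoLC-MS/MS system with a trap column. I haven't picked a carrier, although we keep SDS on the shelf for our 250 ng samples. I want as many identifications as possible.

Whatever you add must either leave again or be harmless downstream, because remnants of one step can suppress the next. In sequencing, an enzyme that opens hairpin adapters works in clean buffer yet barely cuts in a finished ligation, probably owing to something carried over. For you, the likely remnant would be SDS, and the result a misleadingly sparse embryo proteome.

Your larger samples are no guide. They can stand 5% SDS, whereas 1% at 10 ng loses around three quarters of identifications. Surprisingly, polyethylene glycol, usually a contaminant, can more than cancel clean-up losses on a system with a trap.

Make a 2% stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Bring each digest to 14.25 µL and add 0.75 µL, giving 0.1%, although 0.01% may do nearly as well. Add 6 µL of carboxylate beads at 50 µg/µL, then 399 µL of acetonitrile. Wash twice with acetonitrile and elute twice with 54 µL of 2% acetonitrile.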